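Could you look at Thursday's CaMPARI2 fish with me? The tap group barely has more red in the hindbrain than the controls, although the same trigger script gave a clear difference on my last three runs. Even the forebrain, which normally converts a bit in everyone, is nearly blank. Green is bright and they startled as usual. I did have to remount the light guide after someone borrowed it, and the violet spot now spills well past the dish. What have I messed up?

Your remounted light guide is almost certainly delivering too little violet per unit area. Doubling the spot diameter cuts intensity to a quarter, and the blank forebrain points to a low dose in every fish. Bright green and normal startles suggest that expression and the taps are fine.

Before the next run, check these in order:

- Bring the guide closer until the spot evenly covers just the swimming area, and check that any collimating lens came back with it.
- Reseat both ends and inspect for dirty tips or kinks, which lose light even with the right spot size.
- Make sure the borrower didn't change the LED current.

Measure 405 nm power at the tip and irradiance at the fish's position. Good output at the tip with little at the dish means geometry, while weak output at both means the coupling, guide or driver. Without a meter or an old reading, test a few spare larvae with your usual script and imaging settings, and look for the forebrain red to return.

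Restore the intensity before lengthening the flashes, since longer ones capture more unrelated activity. I'd repeat Thursday's experiment, then mark the guide's height and record the irradiance for the next time it gets borrowed.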